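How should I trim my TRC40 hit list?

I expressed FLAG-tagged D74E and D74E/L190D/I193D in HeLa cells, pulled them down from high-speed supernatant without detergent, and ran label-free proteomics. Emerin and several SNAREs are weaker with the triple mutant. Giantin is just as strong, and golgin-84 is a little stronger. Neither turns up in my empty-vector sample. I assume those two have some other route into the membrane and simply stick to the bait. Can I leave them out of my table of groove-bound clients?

**Best answer:** Keep them for now, and look at their transmembrane residues. Both have a central histidine, which flags proteins likely to stay on your triple mutant. The two aspartates put negative charge into the groove, and that may change its preferences while leaving it able to bind. Having another route predicts little here. Sec61β reaches its membrane without TRC40, yet it drops off this mutant.

Repeat the pull-down with D74E/L190K/I193K alongside your existing constructs and wild type. Divide each prey signal by bait, then express it relative to D74E. Check by western blot, because even a true client may differ only about twofold by proteomics.

Emerin's loss with aspartates is ordinary groove behavior. A protein that stays with aspartates but leaves with lysines, as expected for golgin-84, probably binds the groove in a charge-sensitive way. One that stays with both may bind differently, perhaps as a chaperone substrate.

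Evidence for the charge explanation is thin and limited to related golgins, so mutate the histidine before naming it as the cause.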